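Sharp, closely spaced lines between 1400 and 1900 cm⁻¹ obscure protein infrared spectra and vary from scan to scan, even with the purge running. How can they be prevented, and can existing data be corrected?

Those lines are water vapour, and they appear whenever humidity differs between the background and sample scans. A steady purge therefore matters as much as a dry one.

The usual cause is scanning too soon after opening the compartment. Wait 10 to 20 minutes, with the same delay for background and sample. To diagnose it, collect repeated empty-beam spectra against one background. Lines that level off mean you need a longer wait, while continuing fluctuations suggest a leak or an unstable supply. Check the seals, tubing, flow and dryer, and try dry nitrogen, purging the interferometer too. A sample shuttle or an externally filled flow cell avoids opening the lid. Otherwise, alternate short blocks of background and sample scans.

Existing data can usually be corrected. Record a vapour reference by ratioing a slightly humid empty-beam spectrum against a well-purged one, using the original instrument, resolution, aperture and apodisation. Subtract it from each absorbance spectrum, scaling until the lines between 1750 and 1900 cm⁻¹ vanish, as proteins barely absorb there. Derivative-shaped residuals indicate a frequency or temperature mismatch, so try several references or the software's atmospheric compensation.

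Correct before smoothing or band fitting, then inspect the second derivative. If sharp features remain above 1750 cm⁻¹, they also lie under amide I and can mimic secondary structure components, so remeasure those samples.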